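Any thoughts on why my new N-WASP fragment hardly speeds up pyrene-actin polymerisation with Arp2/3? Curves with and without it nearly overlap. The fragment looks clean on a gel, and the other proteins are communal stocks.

My first suspect is the fragment's boundaries. It needs the complete C-terminal VCA region to activate Arp2/3, and if it also contains the GTPase-binding domain, it is probably autoinhibited. In that case, add about 1 µM GTPγS-loaded Cdc42, ideally with PIP2 vesicles, or switch to isolated VCA. If it is already VCA alone, suspect inactive Arp2/3, then poor actin.

One run should separate these. Compare actin alone, actin plus Arp2/3, and both with either your fragment or a proven GST-VCA. Use 2 µM actin (5 to 10% pyrene), 20 nM Arp2/3 and 200 nM activator in 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP and 10 mM imidazole pH 7. Keep salt carryover low, since it inhibits nucleation.

If only the control works, titrate yours up to 1 µM and check its intact mass, because losing the acidic tail can destroy activity with little change on a gel. Monomeric VCA is also considerably weaker than the GST dimer, so a GST fusion is a good fallback.

If neither works and the curves are slow, try another Arp2/3 preparation. If actin alone rises without a lag, seeds are masking stimulation, so spin it at 100,000 g for an hour and preferably gel-filter it. Start reading promptly after mixing, as a good reaction can finish within minutes.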